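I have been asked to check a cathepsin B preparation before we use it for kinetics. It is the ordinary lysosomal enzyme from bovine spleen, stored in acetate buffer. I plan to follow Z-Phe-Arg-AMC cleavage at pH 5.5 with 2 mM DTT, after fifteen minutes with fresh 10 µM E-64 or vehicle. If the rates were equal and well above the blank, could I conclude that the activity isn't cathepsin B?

I would be identifying an enzyme by its response to something other than its substrate. That is unsafe whenever a working enzyme can lack the response, because a real positive then gets dismissed. A naturally inactive cathepsin B paralog with its cysteine restored is such a case. It can cleave substrate while resisting E-64, escaping probe labeling and quickly digesting itself, so it needs assaying straight after brief activation, against its inactive parent.

But my tube is supposed to hold ordinary cathepsin B, which this dose of E-64 reliably shuts down. Any rate that it contributed would disappear. Equal rates would therefore mean that something else is cleaving the substrate. I'll run the test as planned, and reject the preparation if that is the result.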